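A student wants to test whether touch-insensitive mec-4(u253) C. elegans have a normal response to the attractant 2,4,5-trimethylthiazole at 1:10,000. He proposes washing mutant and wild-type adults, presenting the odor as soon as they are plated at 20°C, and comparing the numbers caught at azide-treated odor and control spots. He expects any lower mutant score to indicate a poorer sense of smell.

**1. What does his proposal overlook?**

Washing causes this mutant to clump for approximately 15 minutes, so its assay would begin before it had dispersed.

**2. Must that lower its score?**

No. The score could fall if the gradient weakens during the holdup, but the animals could also reach the same totals later.

**3. Which schedule should he choose?**

A shared pause is a workable default, although it has not been shown to outperform his proposal. He should let both strains spread for 15 minutes without odorant or azide, confirm dispersal, apply odorant and solvent, and add azide after 5 more minutes.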